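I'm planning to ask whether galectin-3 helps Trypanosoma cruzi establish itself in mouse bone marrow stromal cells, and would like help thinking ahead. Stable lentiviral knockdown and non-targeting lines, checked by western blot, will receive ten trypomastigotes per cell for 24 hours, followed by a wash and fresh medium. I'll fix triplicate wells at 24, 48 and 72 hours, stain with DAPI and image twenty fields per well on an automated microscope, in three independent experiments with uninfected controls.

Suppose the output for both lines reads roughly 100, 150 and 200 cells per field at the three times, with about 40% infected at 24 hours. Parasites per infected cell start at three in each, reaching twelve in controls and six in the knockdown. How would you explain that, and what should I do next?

That result would suggest that galectin-3 supports the parasite's multiplication or survival inside these cells, with little effect on entry. Next, confirm it with a second shRNA or an shRNA-resistant rescue, then separate slower replication from increased killing.

Both lines start with 40% infected and three parasites per infected cell, so initial infection is equivalent. Over the next 48 hours, the burden rises fourfold in controls and twofold in the knockdown, which is about two net doublings against one.

Faster host division could dilute parasites, and death of heavily infected cells could lower the average. To halve the burden, though, the knockdown would need about one extra division or substantial cell loss. Your counts rise identically from 100 to 200 per field, so neither is a credible explanation.

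An EdU pulse scored in amastigotes will show whether fewer are replicating, while LAMP1 staining at early times will show whether more remain trapped in vacuoles. Compare the lines using the three experiments as your replicates.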